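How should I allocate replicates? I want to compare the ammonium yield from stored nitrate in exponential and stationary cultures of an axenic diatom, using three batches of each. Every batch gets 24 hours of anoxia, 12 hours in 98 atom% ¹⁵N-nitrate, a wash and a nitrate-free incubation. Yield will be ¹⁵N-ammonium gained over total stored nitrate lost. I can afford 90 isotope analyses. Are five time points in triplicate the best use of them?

Before dividing them up, look at the quantity that gets no analyses at all: the starting composition of the pool you're tracing. Label taken into an incompletely emptied pool is diluted by the residue. Every sample drawn from that preparation inherits the same error, so replication downstream can't average it away.

In your design, each loading batch is one such preparation. Starved diatoms given almost pure tracer can still have only about half their store labeled, which would halve the apparent yield. Your two growth phases might also carry over different amounts of old nitrate. You could then get a precise, repeatable difference in yield between cultures that convert nitrate identically.

I would spend 18 analyses on the store's ¹⁵N fraction at time zero, three for each of the six batches. That leaves 72 for ammonium, enough for four time points in triplicate, including the start.

Take the store samples just after washing, extract them with several freeze-thaw cycles, and correct for nitrate in adhering water. Measure ¹⁵N-nitrate and total nitrate on the same extracts to get their ratio, f. For each batch, calculate yield as the increase in excess ¹⁵N-ammonium / (f × decrease in total stored nitrate). Use that batch's own f, propagate its uncertainty, and only then compare growth phases or interpret a shortfall.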